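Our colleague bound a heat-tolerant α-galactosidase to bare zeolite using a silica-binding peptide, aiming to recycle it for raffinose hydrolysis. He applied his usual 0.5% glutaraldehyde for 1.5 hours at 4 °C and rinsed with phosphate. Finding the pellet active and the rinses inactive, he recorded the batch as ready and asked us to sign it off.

Approval is premature, because the peptide resists rinsing even without crosslinks. Bare zeolite requires a protein-to-protein network, and his mild treatment may leave much of the enzyme removable. He should repeat it at 10%, using 40 µL of 25% glutaraldehyde and 60 µL of buffer per 5 mg. Both batches and an uncrosslinked control should then undergo three five-minute elutions in 1 M betaine, pH 6, with eluates and pellets assayed. Evidence for 10% is narrow, so he should accept the lower dose only if it also retains active enzyme without leaking.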